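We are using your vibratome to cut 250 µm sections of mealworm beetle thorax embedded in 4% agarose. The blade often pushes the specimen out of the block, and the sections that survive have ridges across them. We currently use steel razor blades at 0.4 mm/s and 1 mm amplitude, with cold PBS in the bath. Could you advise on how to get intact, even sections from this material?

Most likely the blade is catching on the hard cuticle and pushing the thorax out of agarose that barely grips it. The same catching and releasing makes ridges. I'd improve the embedding and slow the advance first.

- Give the agarose more grip. Remove the elytra, wings and legs, and open both ends of the thorax so it can flow in. Blot the specimen well, swirl it in molten 6 to 8% low-melting agarose at about 40 °C, and let the block set fully in the cold.
- Reduce the cutting force. Drop to 0.05 to 0.1 mm/s and raise the amplitude to about 1.5 mm, keeping the cold PBS. Use a fresh stretch of blade for each specimen, since cuticle dulls steel quickly.
- Remove any wobble. Trim the block to about 5 mm high with a broad base, superglue it to a dry plate, and tighten the clamps. Orient it so that the blade meets a narrow part of the thorax first.

To tell the causes apart, cut a blank agarose block with a new blade. If it has ridges too, check the mounting and clearance angle, and run the vertical vibration calibration if your model has one. If it is smooth, the trouble is the cuticle or embedding. Ridges parallel to the blade edge indicate chatter, whereas scores along the direction of travel indicate a nicked blade.

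If specimens still pull out, embed in gelatin-albumin and harden the block overnight in 4% formaldehyde, which holds tissue better but may affect antibody staining. A sapphire blade is worth trying if steel dulls within one specimen. For fully hardened beetles that resist all this, use resin embedding and a diamond saw.

If your experiment allows it, use pale adults within a day of emergence, as their softer cuticle cuts much more easily.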